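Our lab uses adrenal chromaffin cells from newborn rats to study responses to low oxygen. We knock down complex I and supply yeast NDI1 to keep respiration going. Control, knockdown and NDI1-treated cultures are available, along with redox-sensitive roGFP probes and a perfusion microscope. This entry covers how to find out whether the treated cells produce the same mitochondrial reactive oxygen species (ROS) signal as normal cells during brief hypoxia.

1. Target roGFP to the matrix, because NDI1 faces it. In mouse glomus cells, NDI1 turns the hypoxic fall in matrix ROS into a rise while the intermembrane space signal looks normal. Recording only that familiar signal would hide the change.

2. Use an NDI1 vector without GFP, whose fluorescence would contaminate the probe's.

3. Prepare control and knockdown cultures, each with and without NDI1. Only controls lacking NDI1 define normal, since the enzyme can reverse the response even alongside complex I.

4. Image each cell throughout baseline, hypoxia and recovery. Subtract background and calculate the excitation ratio R = F400/F484. Take ΔR = R(hypoxia) − R(baseline) before oxygen returns, to exclude reoxygenation effects.

5. Confirm recovery, then add 0.1 mM hydrogen peroxide to show that the probe responds.

6. Compare signs, reading positive ΔR as oxidation. A reversible rise found only with NDI1 means that ROS is distributed differently, though it need not drive the rescue.

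The glomus evidence is limited, so establish the direction in chromaffin cells with pilot recordings.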